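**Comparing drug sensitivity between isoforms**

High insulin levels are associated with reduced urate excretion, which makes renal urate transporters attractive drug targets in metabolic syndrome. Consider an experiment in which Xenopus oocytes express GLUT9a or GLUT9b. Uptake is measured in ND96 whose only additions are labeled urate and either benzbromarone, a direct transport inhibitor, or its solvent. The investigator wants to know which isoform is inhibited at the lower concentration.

Use standard ND96 and fit ordinary inhibition curves. Potassium-free medium is called for when insulin must signal through the oocyte's endogenous receptor, since even a little external potassium can obscure that response. These baths contain no insulin, and the drug acts on the transporter itself, so there is no hormonal response to uncover.

Measure uptake during its linear phase, subtract matched water-injected background, and normalize each isoform to its solvent control. Fit remaining activity against log concentration, then compare the half-maximal inhibitory concentrations across independent oocyte batches.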